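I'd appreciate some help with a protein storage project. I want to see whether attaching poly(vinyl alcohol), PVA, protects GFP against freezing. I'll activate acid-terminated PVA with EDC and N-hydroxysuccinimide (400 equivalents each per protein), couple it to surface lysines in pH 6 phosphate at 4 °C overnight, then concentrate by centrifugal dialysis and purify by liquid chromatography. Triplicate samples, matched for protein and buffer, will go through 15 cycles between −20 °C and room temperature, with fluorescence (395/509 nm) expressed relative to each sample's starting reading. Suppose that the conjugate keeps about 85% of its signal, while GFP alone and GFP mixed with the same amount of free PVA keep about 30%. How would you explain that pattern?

That pattern would mean that PVA protects GFP from freeze-thaw damage when it is tethered to the protein, while the same amount free in solution gives no useful protection. The likeliest explanation is that attachment keeps the polymer concentrated exactly where it is needed.

As water freezes, protein is crowded into narrow liquid channels between ice crystals, where it encounters ice surfaces, concentrated salts and other protein molecules. Repeated cycles promote unfolding and aggregation, and GFP loses fluorescence when the barrel around its chromophore is disrupted. PVA binds ice and inhibits recrystallisation, and attached chains also form a hydrated layer that can keep the protein away from ice and from its neighbours. A small amount of free PVA is dispersed through the sample and cannot provide that coating. Your measurement would not separate the contributions of ice inhibition and steric shielding.

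You might wonder whether coupling itself dims GFP and distorts the comparison. However, each sample is measured against its own starting fluorescence, so any brightness lost during preparation drops out of the ratio. Molecules that were already unfolded are dark and contribute to neither reading. GFP's compact barrel also generally tolerates modification of surface lysines, and pH 6 at 4 °C is mild treatment. Retention of 85% against 30% therefore reflects a real gain in stability, with the loss over 15 cycles cut from about 70% to 15%.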